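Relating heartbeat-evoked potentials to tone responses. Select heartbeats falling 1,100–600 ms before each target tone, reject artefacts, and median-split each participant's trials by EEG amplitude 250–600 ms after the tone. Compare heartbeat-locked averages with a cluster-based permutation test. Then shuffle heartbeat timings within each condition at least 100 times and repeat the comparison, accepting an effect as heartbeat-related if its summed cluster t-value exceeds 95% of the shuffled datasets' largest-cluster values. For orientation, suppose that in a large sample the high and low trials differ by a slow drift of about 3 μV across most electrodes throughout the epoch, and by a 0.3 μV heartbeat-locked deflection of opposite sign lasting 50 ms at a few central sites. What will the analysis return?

The drift does not depend on heartbeat timing, so shuffling within conditions preserves it while smearing out the deflection. In a large sample, both the real data and every shuffled dataset will therefore contain a huge cluster covering most electrodes and time points.

The deflection cannot form a cluster of its own. Being opposite in sign and a tenth the size, it merely reduces the local difference from about 3 to 2.7 μV for 50 ms at a few sites. This slightly lowers the real cluster's summed t-value, whereas acceptance requires that value to exceed nearly all the shuffled ones. More participants will not help, because the statistic is measuring the drift. To isolate the deflection, subtract each participant's mean shuffled waveform from the real waveform in each condition, then run the cluster test on the residuals.

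As written, the analysis will return a highly significant initial difference that almost certainly fails the shuffle criterion. It will report no heartbeat-related effect, even though a real one is present.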